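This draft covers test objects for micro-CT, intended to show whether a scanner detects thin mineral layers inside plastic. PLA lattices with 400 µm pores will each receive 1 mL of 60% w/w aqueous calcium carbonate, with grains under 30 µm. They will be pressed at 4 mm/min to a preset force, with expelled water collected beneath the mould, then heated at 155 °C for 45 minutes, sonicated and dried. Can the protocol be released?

The collection of water tells us that the material changes composition as it is pressed. In any process like this, timing matters as well as load, because a mixture that sheds its liquid early can lock up short of its destination.

Here the destination is the lattice interior, and at 4 mm/min little carbonate gets there. Premature thickening is the probable explanation, although it is unproven. Neither the width of the pores nor arrival at the preset force guarantees filling. A scanner could therefore be failed for missing a layer that was mostly never there.

Release the protocol once it specifies a fast stroke and an independent check of the coating:

1. Confirm on a spare lattice that the preset force is below yield.
2. Replace 4 mm/min with 100–200 mm/min in displacement control. Going faster than this adds no uptake.
3. Measure overshoot on another spare, and reduce the stop trigger if necessary.
4. Press to the target in one movement, then heat with the packed powder still around the lattice.
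5. Section one finished object for electron microscopy, looking for about 60% coverage and mineral on the inner struts. If it is sparse, verify the actual plunger speed before altering the force or the slurry.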